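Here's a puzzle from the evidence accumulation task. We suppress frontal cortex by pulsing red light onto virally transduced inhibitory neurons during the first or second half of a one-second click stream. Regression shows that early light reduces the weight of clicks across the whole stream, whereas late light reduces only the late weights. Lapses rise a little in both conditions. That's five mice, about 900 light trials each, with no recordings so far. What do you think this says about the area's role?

My best bet is that the area helps incoming clicks reach the decision, and that your suppression outlasts the light. Both conditions then follow one rule: clicks lose weight from light onset onward. Check your pulse rate first, because fast trains can leave cortex inhibited far longer than opsin and GABA-A decay times suggest. The firmer result is that early weights survive late light, which argues against this area being the only store of the running total or its final readout, provided silencing was strong.

The alternative is that firing recovers promptly but the computation doesn't, because the area sets a gain or state of engagement early in the trial. It could also be an accumulator that stays disrupted, but then you need another region to preserve the early evidence during late light. The small lapse increase could reflect disengagement or simply seeing the red light.

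I'd record before claiming either. In two or three mice, use your exact trains and follow pyramidal firing for two seconds after offset, ideally during the task. Suppression or rebound lasting hundreds of milliseconds would mean that early light was effectively a whole-stream manipulation. In that case, compare 5, 10, 20 and 40 Hz and keep the lowest rate that silences nearly completely. With strong ChrimsonR expression, 10 Hz with 2 ms pulses at 2 mW can be enough, though this depends on the preparation. If recovery is still slow, lower the power or shorten the train, adding a 100 ms ramp if there is rebound. Prompt recovery with your original trains would favor a lasting effect on the computation.

Meanwhile, add trials with the same train ending 0, 250 and 1,000 ms before the first click. A deficit that fades with the gap shows carryover and gives its duration, although it could be either physiological or cognitive. Include a masking light and opsin-free controls. If carryover proves unavoidable, vary light onset and base your timing claims on that.

With the existing data, fit weights and lapses jointly, since unmodeled lapses shrink all weights, and test the difference between conditions directly in each mouse. Then split the second half into two or three bins, pooling with a hierarchical model. Weights that climb back after early light suggest gradual recovery, whereas a flat reduction leaves both explanations open.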